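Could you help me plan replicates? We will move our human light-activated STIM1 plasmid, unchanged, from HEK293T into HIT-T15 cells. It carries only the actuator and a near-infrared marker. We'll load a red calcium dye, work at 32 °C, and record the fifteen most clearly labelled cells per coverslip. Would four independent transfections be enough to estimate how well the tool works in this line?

Before counting transfections, consider that you are choosing cells by how much tool they contain, although its output passes through a protein the host provides. Dose is an unreliable guide to performance in such arrangements. A level that suits one host may exceed what another's supply can support.

Here the host provides Orai, and your most clearly labelled cells carry the heaviest actuator load. Each replicate would repeat the same selection, giving you an increasingly precise underestimate and perhaps a reason to abandon a usable tool.

In HIT-T15, the actuator alone gives smaller calcium responses at higher expression, despite working almost uniformly in HEK293T. The balance with Orai is probably responsible, and co-expressing the channel largely removes the dependence on brightness.

Spend your first session comparing the present plasmid with one carrying actuator and human Orai1 on a single transcript. Record everything from barely positive to very bright, and keep the nonresponders. Take an unstimulated baseline, calculate (F − F0)/F0 near 100 seconds, and plot both response and resting calcium against the marker. The evidence is too thin to borrow a slope from elsewhere. Confirm that Orai1 restores the bright cells, settle on a construct and expression range, and then choose your replicate number from the variation between transfections under those conditions.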